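An effect measured late may have been largely erased by turnover or catching up. Two T cell receptors of unequal sensitivity, for example, induce different amounts of an activation marker at four hours. Overnight, the marker nears its limit and the weaker receptor draws level.

Similarly, natural killer cells in mixed blood cultures produce less interferon after three days in low oxygen. After a week they outproduce controls, probably because those have divided and lost output.

**Worked case**

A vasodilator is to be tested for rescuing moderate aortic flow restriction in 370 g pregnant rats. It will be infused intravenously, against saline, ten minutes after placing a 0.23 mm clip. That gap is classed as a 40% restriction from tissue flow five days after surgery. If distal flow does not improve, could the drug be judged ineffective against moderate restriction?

Severity is assigned at one time and treated at another, so any intervening recovery makes the challenge seem milder than it is. The five-day classification is the counterpart of the overnight assay, probably softened by compensation. A useful drug might be discarded for failing against near-occlusion.

No such judgement is possible, because this clip initially reduces distal aortic flow by about 85%, an estimate from few animals. For 35–40%, start at 0.43 mm. Calibrate in the aorta, with a transit-time probe distal to the clip, recording ten minutes before placement and five after. Try 0.38 or 0.48 mm if necessary, then test the drug at the confirmed gap.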